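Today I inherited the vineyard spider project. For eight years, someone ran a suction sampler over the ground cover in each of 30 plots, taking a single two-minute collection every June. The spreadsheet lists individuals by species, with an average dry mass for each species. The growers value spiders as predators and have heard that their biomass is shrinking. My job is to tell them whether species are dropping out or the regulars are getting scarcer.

Two random halves of one collection come from the same community on the same day, so they differ only by chance. That gives me a baseline with no decline in it. Reshuffling spiders between years would not, since keeping each year's total preserves the fall in numbers.

I will assign a Poisson-distributed number of each collection's spiders, averaging half, at random to A and leave the others in B, allowing neither to be empty. In any comparison, species confined to the first side contribute negative biomass as losses, those confined to the second contribute gains, and the regulars explain the rest.

A versus B and B versus A supply year zero. For longer gaps I must keep those halves, matching letters, since full collections would overlook fewer species. Using several starting years, I will regress each term on gap length with plot, start and end year as random effects, repeating over 1,000 subsets in which each collection appears at most once.

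My units will be biomass per half-collection. Evidence that halves mimic real replicates is thin, and spiderlings cluster, so I will request duplicate collections next June.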